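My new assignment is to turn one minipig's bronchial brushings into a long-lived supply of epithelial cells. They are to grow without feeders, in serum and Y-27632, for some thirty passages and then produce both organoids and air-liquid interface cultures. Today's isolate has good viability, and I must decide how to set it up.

The flasks must go into 2% O₂ today and remain there for the whole expansion. Ordinary incubator air would give me equally handsome cells, but by passage 30 their inserts and organoids would nearly always come apart, whichever oxygen level I differentiated them in. When it is time to differentiate, I will move them to ambient oxygen and keep adding Y-27632. Only one laboratory's experience supports this, so I will trust the supply once late-passage test inserts have held together for three weeks.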